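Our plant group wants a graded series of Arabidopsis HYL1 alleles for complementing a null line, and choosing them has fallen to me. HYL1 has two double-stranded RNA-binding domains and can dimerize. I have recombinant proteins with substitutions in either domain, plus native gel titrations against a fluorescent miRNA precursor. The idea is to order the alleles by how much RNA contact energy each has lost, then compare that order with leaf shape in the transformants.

The dimerization makes me wary of just sorting by Kd. When a protein binds itself, damaging one RNA-binding domain can give weaker binding together with a bulkier complex, apparently through multimerization. I could end up blaming a leaf phenotype on lost contacts when assembly had changed too. Even a lone shifted band would not tell me the subunit count.

I don't know that HYL1 does this, so I need sizes. I'll begin with all the variants on a shared gel, watching for bands that lag behind the wild-type complexes. Then I'll load each protein with precursor onto a sizing column at three or more concentrations bracketing its midpoint and blot the fractions. Precursor alone and protein alone get their own runs. A fixed peak suggests one defined species, whereas progressively earlier elution suggests multimers. If the composition is unclear, I'll use light scattering.

Only alleles that retain wild-type stoichiometry get ranked by ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. I'll list the others separately by apparent Kd and size, remembering that recombinant protein may assemble differently from protein in a leaf.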